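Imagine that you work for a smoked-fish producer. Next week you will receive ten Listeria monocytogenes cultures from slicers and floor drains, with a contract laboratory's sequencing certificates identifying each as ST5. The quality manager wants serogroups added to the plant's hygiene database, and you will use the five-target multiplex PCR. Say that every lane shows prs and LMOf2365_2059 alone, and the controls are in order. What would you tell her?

You would tell her that they belong to the 1/2b group, and I want you to see why you can say so.

Those two bands are the standard pattern for 1/2b, 3b and 7. There are circumstances in which I wouldn't let you stop there. Serotype 4b strains of ST782 are missing the marker that would identify them as 4b. Certain 1/2a strains are missing their usual marker and carry LMOf2365_2059. All of these produce a perfectly convincing 1/2b lane, and they produce it again when you repeat the test. So if the gel were all you had, you would ask for core-genome typing or for serology with O and H antisera.

Now look at what comes with the cultures. The certificates say ST5, an established 1/2b clone, and that identification doesn't depend on your five targets. You already have the independent evidence that makes the profile acceptable. More testing would cost the plant time and money to answer a settled question. Record the bands and the sequence type, enter the 1/2b group, and send her the report.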